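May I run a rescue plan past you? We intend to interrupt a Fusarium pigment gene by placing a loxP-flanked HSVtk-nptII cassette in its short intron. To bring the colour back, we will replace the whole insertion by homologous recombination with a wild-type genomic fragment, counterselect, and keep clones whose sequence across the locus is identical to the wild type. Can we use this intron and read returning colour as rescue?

Colour in a rescued line comes from whichever allele the repair leaves behind. Cre excision leaves a loxP scar, which in a short Fusarium intron can substantially impair function. Results differ between labs, so that route calls for upstream placement and a recovery check.

Your repair restores the exact wild-type sequence. No loxP remains to fold or to lengthen the intron, so neither proposed cause applies. Go ahead with the intronic insertion, replace it as planned, and read returning colour in your sequence-confirmed clones as rescue.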